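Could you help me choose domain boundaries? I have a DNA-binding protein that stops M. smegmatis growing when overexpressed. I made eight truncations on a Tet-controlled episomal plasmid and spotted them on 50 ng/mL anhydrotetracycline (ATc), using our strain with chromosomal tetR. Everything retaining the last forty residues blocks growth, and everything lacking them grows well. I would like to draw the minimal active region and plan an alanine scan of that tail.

First establish whether the tail is really required. ATc may release TetR only partly, so a shortened protein that is less abundant or less potent could miss the inhibitory threshold while retaining activity. Raising the dose will not reliably expose that.

Electroporate equal amounts of all eight truncations into one batch of cells without TetR. Include the full-length plasmid, empty vector and a no-DNA sample. Confirm that those preparations transform your tetR strain normally without ATc. Plate dilutions with selection, and express colonies per microgram as a fraction of the same host's empty vector yield.

Treat fractions repeatedly under about 0.01 as active. That boundary is tentative, so compare it with your replicate spread, and do not trust a mere tenfold decline.

Draw your region from fragments active in either assay. If a tailless fragment prevents colony formation, the tail is dispensable at higher expression, and your scan belongs within that fragment. If tailless transformants grow normally, sequence their promoters and inserts and compare tagged protein with induced full-length protein by Western blot before calling the tail necessary.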